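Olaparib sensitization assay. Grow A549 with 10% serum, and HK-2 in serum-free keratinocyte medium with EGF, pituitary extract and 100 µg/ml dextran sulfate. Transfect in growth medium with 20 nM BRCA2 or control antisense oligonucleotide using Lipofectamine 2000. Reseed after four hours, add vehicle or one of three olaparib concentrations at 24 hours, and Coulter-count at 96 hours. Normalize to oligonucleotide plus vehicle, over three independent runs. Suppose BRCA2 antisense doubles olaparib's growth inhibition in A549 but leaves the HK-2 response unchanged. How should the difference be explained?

The likeliest explanation is that the antisense never reached its target in HK-2, so the difference cannot be read as cancer selectivity.

Only HK-2 is transfected in dextran sulfate, a polyanion that competes with nucleic acid for cationic lipid and disrupts the complexes and their binding to cells. For a typical 20-mer, 20 nM is roughly 0.13 µg/ml, so dextran sulfate is in several-hundred-fold excess by mass throughout the transfection. The serum in the A549 medium is much better tolerated by Lipofectamine 2000. HK-2 would therefore retain BRCA2 and its usual olaparib response, while the A549 result is consistent with knockdown impairing homologous recombination. Neither the control oligonucleotide nor normalization exposes failed delivery, and all three runs would share it.

Repeat with both lines washed and transfected in medium without dextran sulfate, such as Opti-MEM, restoring growth medium at reseeding. Check uptake with a fluorescent oligonucleotide and measure BRCA2 mRNA and protein at 24 to 48 hours. A biological difference becomes credible if HK-2 remains unsensitized with knockdown comparable to that in A549.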